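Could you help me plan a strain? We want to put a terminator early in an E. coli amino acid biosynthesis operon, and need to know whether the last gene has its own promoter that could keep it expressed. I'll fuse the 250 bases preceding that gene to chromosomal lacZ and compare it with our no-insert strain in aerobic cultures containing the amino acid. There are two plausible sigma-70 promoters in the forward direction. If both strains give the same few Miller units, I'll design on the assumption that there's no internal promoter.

Build a version of those 250 bases with both candidate promoters disabled, and make that your baseline. The no-insert strain can read about twofold above such a construct. An internal promoter worth a few units could thus leave your two planned strains looking identical, however well they replicate, and you would design around an absence you had never shown.

Here is the order I would work in.

1. Identify the −10 element of each candidate and mutate its conserved −11 position from A to T. Make each change alone as well as both together. Use the same 250-base span and cloning junctions throughout.

2. Place all the fusions in one host. Assay the intact fragment, the three mutants and the no-insert strain in the same run, starting at least three independent cultures of each.

3. Estimate internal activity by subtracting the double mutant's mean from the intact mean. To get the standard error, square the two standard errors, add them and take the square root. The twofold gap is documented for just one fragment, so don't use it as a correction in place of your own measurement.

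4. Use the single mutants to see which candidate contributes, without expecting the contributions to add exactly. To confirm an assignment, look for an in vitro transcript that vanishes with the substitution.

5. If the mutations leave expression unchanged, record that you detected no activity from those two elements. Then map start sites, in case the real element lies elsewhere, or retest under derepressing conditions. A repressed promoter can be indistinguishable from its mutant, and your medium contains the pathway's product.

Until the mutant comparison is done, treat a match to the no-insert strain as leaving the question open. If disabling the candidates reproducibly reduces the signal, design your strain to allow for weak transcription of the last gene from a start site beyond the terminator.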